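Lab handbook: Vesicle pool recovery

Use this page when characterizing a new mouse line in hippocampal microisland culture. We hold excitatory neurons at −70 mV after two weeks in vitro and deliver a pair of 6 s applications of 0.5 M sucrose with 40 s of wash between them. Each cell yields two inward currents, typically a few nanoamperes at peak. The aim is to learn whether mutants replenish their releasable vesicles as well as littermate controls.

Do not report the raw charge ratio as the fraction refilled. Sucrose can increase access resistance, which lowers the driving force during the second response. Allow for about a doubling, but rely on your own measurements, since that figure has little evidence behind it.

1. Set exclusion limits beforehand and use series resistance compensation where stable. This keeps selection unbiased and reduces the error.

2. Give a 5 mV hyperpolarizing step about 100 ms before each application. Access resistance is the step divided by the peak capacitive current, so 500 pA means 10 MΩ. This step matters most, because checks at the beginning and end can miss a temporary increase.

3. Report both resistances and their ratio for each genotype. Tightly clustered recovery values are no reassurance, since an artifact can be consistent.

4. Multiply each peak current I by its uncompensated resistance R to find the voltage lost. For example, 2 nA through 15 MΩ loses 30 mV of a 70 mV driving force, V.

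5. Where the loss is appreciable, replace every point with I/(1 − I × R/V), using magnitudes. Then subtract the steady state, integrate, and divide the second charge by the first. Show this beside the raw ratio as a sensitivity analysis, because it assumes linear conductance and ignores dendritic errors and resistance changes within a pulse.

6. Plot recovery against first peak times resistance rise. If it slopes downward, reduce the currents with a partial block by a slowly dissociating antagonist. A higher ratio then points to clamp error.

7. Record both genotypes under identical conditions, and check that resistance changes and amplitudes match. Equal rises penalize larger currents more.

8. Describe the outcome as relative recovery of sucrose-evoked charge at 40 s. An absolute fraction would additionally require complete depletion and no residual receptor desensitization.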